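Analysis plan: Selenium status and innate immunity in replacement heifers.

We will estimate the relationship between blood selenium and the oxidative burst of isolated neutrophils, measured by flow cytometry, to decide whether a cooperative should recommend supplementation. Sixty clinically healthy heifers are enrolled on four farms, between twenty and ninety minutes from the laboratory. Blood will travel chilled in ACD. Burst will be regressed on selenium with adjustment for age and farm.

The primary analysis will include only samples whose isolation began within three hours of bleeding. Each farm will therefore have its own delivery. Pooling a day's collections would let neutrophils become apoptotic despite refrigeration, depressing burst in the earliest samples and potentially distorting the selenium slope. We will record each delay and plot burst against it. Because this limit has only modest support, we will first compare paired tubes processed immediately and at the longest planned delay, counting preparations in which at least 80% of neutrophils are negative for annexin V and propidium iodide.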